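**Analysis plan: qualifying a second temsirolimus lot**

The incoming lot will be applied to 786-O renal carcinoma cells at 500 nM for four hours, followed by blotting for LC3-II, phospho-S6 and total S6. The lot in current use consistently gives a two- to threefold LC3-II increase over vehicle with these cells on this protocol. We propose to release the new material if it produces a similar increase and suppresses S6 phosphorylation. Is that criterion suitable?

Keep the requirement for an LC3-II increase and run the qualification as proposed. Such a rule fails where active drug lowers LC3, as 40 µM temsirolimus does in RCC4 cells at 9 hours, and a related cell type might bring that case to mind. Here, however, the working lot reproducibly raises LC3-II in the same cells at the same dose and time. The direction for this assay is therefore already established, whatever accounts for the fall in RCC4.

Acceptance limits will come from at least three existing chloroquine-free runs of the current lot. Vehicle, current lot and incoming lot will be loaded on one gel, and LC3-II will be normalised to the loading control and expressed relative to vehicle. S6 will be assessed in those same lysates. Persistent phospho-S6 will prompt a check of the stock and dosing before LC3 is interpreted.

The incoming lot will be released if its LC3-II increase is within the limits and phospho-S6 is lost with total S6 unchanged. Otherwise it will be withheld.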